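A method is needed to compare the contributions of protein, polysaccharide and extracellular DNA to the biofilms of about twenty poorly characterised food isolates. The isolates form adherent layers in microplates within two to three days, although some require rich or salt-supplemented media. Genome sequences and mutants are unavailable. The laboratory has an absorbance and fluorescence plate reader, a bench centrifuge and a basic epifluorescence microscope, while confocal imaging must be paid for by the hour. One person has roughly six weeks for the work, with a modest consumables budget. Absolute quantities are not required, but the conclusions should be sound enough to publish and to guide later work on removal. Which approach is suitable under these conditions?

The best fit is an enzymatic and chemical disruption assay in microplates, read with crystal violet. It is cheap, needs no genetics and shows which components hold each biofilm together.

Wash established films and treat them for two hours, each alongside a control containing its complete buffer, including any detergent:

- For protein, use proteinase K at 100 µg/mL in Tris, pH 7.5, at 37 °C.
- For DNA, use DNase I at 100 µg/mL with magnesium and calcium at 37 °C.
- For polysaccharide, use 10 mM sodium metaperiodate in acetate buffer, pH 4.5, in the dark.

Run four wells per condition in three independent experiments, with blanks for every medium and reagent, and heat-inactivated enzyme controls. Washing first matters because rich media consume periodate and salt slows DNase, though it can still work in salty medium. Allow one week to settle growth conditions, three to screen and two to confirm.

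Report blank-corrected staining as a percentage of control, with confidence intervals. Decreases reflect structural dependence and need not total 100%. A negative result does not prove absence, since components can be shielded, and periodate misses some polysaccharides while also damaging proteins.

Test for changes in both directions. Protease and periodate can sometimes raise staining, possibly by leaving a looser but still attached layer that takes up more dye. Photograph wells before dissolving the stain, and check any increase against attached cell counts before calling it growth.

Confirm four or five representative isolates by epifluorescence with SYPRO Ruby, TOTO-1 and calcofluor or labelled lectins, buying confocal time only if architecture matters. Matrix extraction followed by BCA, phenol-sulphuric acid and PicoGreen assays is better for measuring composition, but is laborious enough to reserve for isolates that resist all three treatments.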